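# Estimating sampling noise in biomass change without replicates

For grassland arthropods suction-sampled in small plots, random halves of one sample give results with no detectable difference from true within-plot replicates. Use halves as a noise baseline when partitioning biomass change into lost, gained and persisting species without replicates. You need individual counts and constant effort.

Pooling two years and reshuffling individuals while keeping each year's total is right for testing relative abundances, but subtracting the result as noise understates decline. If every species falls by 30%, the shuffled data reproduce the whole loss. Halves of one sample contain no between-year change, and their losses and gains cancel on average.

This procedure is workable, though its modelling choices are not proven better than alternatives.

1. For each sample of N individuals, draw k from a Poisson distribution with mean N/2, redrawing if either half would be empty. Assign k random individuals, without replacement, to A and the rest to B. Pool sampling dates within each year.

2. Partition A against B, or the reverse, as lag zero. Loss is minus the biomass of species found only in the first, gain is the biomass of those found only in the second, and the remainder belongs to shared species. Split loss and gain each into a richness term (species lost or gained times their community's mean biomass per species) and a leftover identity term.

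3. Compare years using those same halves, reporting biomass per half-sample. In a decade-long series, start from each of the first five years, keeping lags with at least two year pairs.

4. Transform each component as sign(x)√|x|. Regress it on lag, including zero, in interaction with any plot gradient, with random effects for plot, starting year and comparison year.

5. Fit 1,000 random subsets, each using any plot-year only once. Report the median and the 2.5th and 97.5th percentiles.

6. Refit without lag zero. Plot the baseline and sample coverage against calendar year, because rare-species turnover between halves and coverage can both fall as catches decline. A lost species may simply have gone undetected.

The match with true replicates is known from one site and is not established for sweep nets, traps or large patchy plots. It may arise because within-year differences mostly reflect chance detection, but small plots may instead be an easy case. Halves miss noise from clumping or sampling day, which could then look like turnover.

To check, take two true replicates in several plots. Pool each pair, split it repeatedly, and compare losses and gains. If the true values fall within the splits' range, use halves. If they are consistently larger, use true replicates. Without replicates, use halves but trust only trends that persist without lag zero.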